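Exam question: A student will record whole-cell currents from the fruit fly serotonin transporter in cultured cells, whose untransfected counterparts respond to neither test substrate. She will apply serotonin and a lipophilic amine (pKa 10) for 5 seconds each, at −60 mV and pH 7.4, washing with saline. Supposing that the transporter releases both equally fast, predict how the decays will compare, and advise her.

Model answer: Endogenous currents are the obvious concern, but the silent untransfected cells dispose of it. The important asymmetry is that one substrate crosses lipid much more readily than the other. Any compartment that fills by diffusion also empties by diffusion, supplying nearby binding sites after the wash has begun.

About 0.25% of the amine is neutral at pH 7.4, and that fraction is continually replenished as it enters the cell. Its later escape could keep the transporter working, so its current may decay more slowly despite equal release rates. She would infer an off-rate difference that does not exist. For the fly protein this remains a suspicion to test, particularly as results with the mammalian transporter differ among laboratories.

She should establish that the fly transporter works at pH 5.5, and find a blocker that acts rapidly on it. She should then record the main dataset at that pH, lowering the neutral fraction about 80-fold. Residual entry can still prolong decay in saline, so she should switch each substrate, at five to ten times Km, directly into saturating blocker within 100 ms. With rebinding prevented, the two decays should converge, possibly leaving no difference at all.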